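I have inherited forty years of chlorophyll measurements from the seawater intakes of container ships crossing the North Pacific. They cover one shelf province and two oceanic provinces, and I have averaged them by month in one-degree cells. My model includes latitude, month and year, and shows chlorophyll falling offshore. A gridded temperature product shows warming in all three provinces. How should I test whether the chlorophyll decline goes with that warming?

Your ships may have seen a very different temperature history from their provinces. If lanes migrated across an east–west gradient, the resulting bias could equal or exceed the warming itself, and your covariates would miss it. Shelf records may fare better, but the evidence is narrow and comes from the Atlantic, so test all three provinces.

1. Pull the product's temperatures for exactly the cells and months with chlorophyll values, keeping your weights. Then pull its complete record for each province, trimming areas far from any lane and limiting your claims accordingly.
2. Run temperature = month effect + a × centered latitude + b × year + error on each set.
3. Put the year slopes and intervals side by side. They matter most, because similar monthly averages do not guarantee similar trends.
4. Investigate any gap by fitting each sample's fixed cell-and-month average and its anomaly separately. Only sampling can create a trend in the former. Also graph longitude over time and rerun on continuously visited cells.

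Where the slopes agree, proceed with your chlorophyll comparison. Elsewhere, confine the decline to the waters sampled and leave its cause open, since the ships may have moved into less productive water.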